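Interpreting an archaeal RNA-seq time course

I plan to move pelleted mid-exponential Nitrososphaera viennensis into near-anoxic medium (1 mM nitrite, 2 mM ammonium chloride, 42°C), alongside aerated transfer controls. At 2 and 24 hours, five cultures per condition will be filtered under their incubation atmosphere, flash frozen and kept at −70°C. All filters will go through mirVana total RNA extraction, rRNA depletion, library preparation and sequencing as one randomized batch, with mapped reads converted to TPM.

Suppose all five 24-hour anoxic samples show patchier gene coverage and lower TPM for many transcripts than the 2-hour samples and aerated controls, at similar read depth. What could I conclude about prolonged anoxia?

Imagine we blamed anoxia and were wrong. Where could the damage have entered? Extraction or library preparation can degrade RNA, but in one randomized batch it would have to strike all five late anoxic samples while sparing the rest, which is very unlikely. Harvesting is also a poor suspect, since the 2-hour anoxic cultures undergo the same filtration and freezing.

What randomization can't remove is an effect that follows the sample. If the late anoxic cells yield little mRNA, their libraries could be less complex and look patchy at equal depth. That is plausible, but with comparable cell numbers, the shortage would itself reflect what happened in the culture. RNA yields, integrity traces and duplication rates would help us separate scarce RNA from fragmented RNA.

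We also need to remember that TPM is a share of a fixed total. A few induced or stable transcripts could push the others down and thin their coverage, so we should compare patchiness at matched per-gene counts.

We can conclude that prolonged anoxia changed the transcript pool, most likely because decay outpaced synthesis in energy-starved cells, and that processing is an unlikely cause. The lower TPMs alone don't establish targeted repression, absolute losses per cell or cell death.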